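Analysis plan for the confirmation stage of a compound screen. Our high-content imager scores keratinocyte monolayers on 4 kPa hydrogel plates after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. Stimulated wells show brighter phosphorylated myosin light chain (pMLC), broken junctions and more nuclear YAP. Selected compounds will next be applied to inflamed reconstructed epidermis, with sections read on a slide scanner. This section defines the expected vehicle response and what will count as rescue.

Prespecify that cytokines will lower tissue pMLC at 24 hours, and define rescue as movement toward unstimulated tissue. Reusing the screen's direction would reward compounds for deepening the loss. Monolayers gain pMLC even on soft hydrogels, possibly because they pull on matrix adhesions, whereas suprabasal cells rely on junctions that inflammation weakens.

1. Locate each signal in unstimulated sections. Ser19 pMLC should be mainly basal and cytoplasmic, and Thr18/Ser19 pMLC should outline suprabasal cells.
2. Divide background-subtracted mean intensity by that of unstimulated tissue, overall and by layer. Score outline continuity too.
3. Analyze E-cadherin, β-catenin and keratin 10 at 24 and 48 hours, and nuclear/cytoplasmic YAP as its own endpoint. Junction damage and nuclear YAP should transfer from the screen, but neither indicates raised pMLC.
4. Retain compounds that protect junctions without changing pMLC.
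5. Accept runs that show IL-8 induction and increased pMLC in companion monolayers.

Evidence for the decrease comes mainly from staining one cell line, so independent pilot cultures will confirm the direction and set the sample size. No endpoint here measures force.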